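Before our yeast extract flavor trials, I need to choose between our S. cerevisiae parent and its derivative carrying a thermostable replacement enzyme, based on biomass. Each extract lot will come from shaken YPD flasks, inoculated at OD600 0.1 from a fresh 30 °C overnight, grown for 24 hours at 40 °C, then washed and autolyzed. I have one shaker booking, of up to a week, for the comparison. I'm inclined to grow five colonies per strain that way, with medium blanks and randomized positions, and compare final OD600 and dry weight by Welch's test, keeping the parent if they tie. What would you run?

Your comparison reproduces the way the extract lots will be grown, which answers most objections to it. Cells from a 30 °C overnight bring along folded enzyme and its products, and these could sustain the parent for its first few divisions at 40 °C, hiding a difference that serial passage would expose. But every production flask gets the same head start. Spending the week on passages could therefore select a strain for an advantage your process never uses.

Since 40 °C is near the upper limit for this yeast, some cells may die and leak their contents into the medium. That material would also be discarded when you wash a production lot, so washed dry weight still reflects what enters autolysis. Likewise, sugar that ends up as ethanol or glycerol at 24 hours is a real loss of yield in both settings. Heat can change cell size and clumping enough to distort OD600, but you already have dry weight to settle any disagreement. Evaporation will concentrate the cultures somewhat, though with matched flasks in randomized positions it is unlikely to favor either strain.

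Five colonies per strain will reliably detect only a difference of about two standard deviations, so a modest gain could pass as a tie. I cannot tell how variable your flasks will be, but with scatter around 5%, you would probably catch a 10% gain, which seems adequate when keeping the parent is an acceptable outcome.

I would run exactly what you describe, with five colonies each, 24 hours at 40 °C, blanks, randomized positions and Welch's test. Take the derivative if its dry weight is clearly higher, and otherwise keep the parent and release the rest of the booking.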